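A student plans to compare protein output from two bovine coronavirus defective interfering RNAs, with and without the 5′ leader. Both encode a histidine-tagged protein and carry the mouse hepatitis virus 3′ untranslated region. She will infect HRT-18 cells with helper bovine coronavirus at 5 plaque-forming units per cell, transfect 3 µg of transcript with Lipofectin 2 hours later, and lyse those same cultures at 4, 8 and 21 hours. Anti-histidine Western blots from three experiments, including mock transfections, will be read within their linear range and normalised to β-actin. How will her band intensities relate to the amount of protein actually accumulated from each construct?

The antibody detects the histidine tag, which the helper virus does not encode, and the mock transfections identify any background bands. Within the linear range, signal is proportional to the amount of tagged protein, and β-actin corrects for loading.

Coronaviruses do recombine, so some tagged protein could come from an RNA that had acquired helper sequences, including a leader. To distort the comparison, such recombinants would have to supply a substantial share of the translated reporter RNA. That is a real concern over serial passages, where a fitter recombinant can be selected and amplified. Here, she lyses the very cultures that received 3 µg of transcript, all within 21 hours. Recombinants must first arise during copying, and they start as a small minority. At 5 plaque-forming units per cell, about 99% of cells are already infected, leaving little opportunity for a recombinant virus to spread. Their contribution should be minor, especially at 4 and 8 hours.

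Both constructs also share the same tag, 3′ untranslated region and helper infection, so their bands can be compared directly on the same blot. Her background-subtracted, actin-normalised intensities should be approximately proportional to the protein accumulated from each construct at each time point. A band half as intense means about half as much tagged protein.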